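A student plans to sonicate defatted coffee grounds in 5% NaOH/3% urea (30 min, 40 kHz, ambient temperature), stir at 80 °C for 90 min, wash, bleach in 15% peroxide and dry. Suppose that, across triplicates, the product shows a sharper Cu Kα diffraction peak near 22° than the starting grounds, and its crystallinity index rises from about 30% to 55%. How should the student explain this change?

Let's draw what we start with: a modest amount of cellulose embedded in hemicelluloses, lignin, protein and brown roasting products. Much of that matrix scatters as a broad amorphous halo. The index compares the crystalline peak with this background, so it can rise without any new crystals forming.

Now we walk through the treatment. Alkali extracts protein, phenolics and some hemicellulose, but it also swells cellulose. Could it, with urea and ultrasound, make cellulose II? Mercerisation generally needs roughly 10% NaOH or more, while dissolution uses about 7% NaOH and 12% urea near −12 °C. We have 5% and 3%, at room temperature and then 80 °C, and warming works against that dissolution. Half an hour of sonication opens particles but is unlikely to bridge the gap. Substantial conversion would also give peaks near 12° and 20° alongside one near 22°.

Next, peroxide removes coloured material but can also oxidise and shorten accessible chains, mostly in disordered regions. Washing removes urea and salts, and drying can bind neighbouring fibrils together. These steps might slightly alter the ordering, but hardly enough to explain 25 points compared with stripping away the matrix.

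What survives all this? Coffee is rich in mannan, some of which resists dilute alkali and can itself be crystalline. Its strong reflections near 16° and 20° could affect the exact index, but would not readily explain a sharper peak near 22°. It mainly gives us reason not to call the product pure cellulose.

So we would explain the change as removal of amorphous hemicellulose, lignin and other noncellulosic material, enriching the native cellulose I already present and making its (200) reflection stand out. The student should report the rise from 30% to 55% as a relative crystallinity index for a cellulose-enriched solid, with no need to invoke a new crystal form.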